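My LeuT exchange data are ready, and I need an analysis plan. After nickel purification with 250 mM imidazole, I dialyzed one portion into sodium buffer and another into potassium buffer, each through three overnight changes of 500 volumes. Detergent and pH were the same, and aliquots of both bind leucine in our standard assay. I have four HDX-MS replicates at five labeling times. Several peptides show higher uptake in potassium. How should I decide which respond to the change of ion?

Use the ordinary two-state comparison. Extra controls are needed when imidazole remains in the samples, as it does after direct dilution of an eluate, because it may alter exchange in just one ion state and survive the subtraction. Your three rounds of dialysis reduced it to a negligible level, so that concern does not apply.

Calculate ΔD = D(K+) − D(Na+) from each peptide's mean uptake at each time. Test it against your replicate error, favoring differences that hold at neighboring times, and attribute those that pass to the change of ion.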